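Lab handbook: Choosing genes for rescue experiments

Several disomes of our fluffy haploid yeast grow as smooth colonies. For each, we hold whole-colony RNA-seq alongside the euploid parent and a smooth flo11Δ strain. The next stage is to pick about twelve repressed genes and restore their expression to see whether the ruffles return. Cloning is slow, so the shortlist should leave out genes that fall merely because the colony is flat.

1. Base exclusions on a smooth mutant that largely keeps FLO11 expression, such as cis3Δ in the euploid parent. Flatness can change very few transcripts. Deleting FLO11 changes many and represses its own regulators TEC1 and MGA1, so filtering against flo11Δ could discard your best candidates.
2. Confirm smoothness and FLO11 expression in two independent isolates, because support for cis3Δ comes from one background on rich medium. If they stay fluffy, try another structural gene.
3. Sequence all strains together and calculate log2 fold changes against the parent. Omit the extra chromosome from normalization and subtract one from its log2 values, since doubled dosage can mask repression.
4. Drop a gene only if it falls by a similar amount in every smooth strain, including the one with the smallest response. An effect of shape should appear wherever that shape does.
5. Keep genes shared only with flo11Δ. If the disome represses FLO11, they may be responding to reduced Flo11 and may also help cause smoothness. Keep disome-specific genes too.
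6. If FLO11 is repressed, restore it first, to test which other genes recover with it.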